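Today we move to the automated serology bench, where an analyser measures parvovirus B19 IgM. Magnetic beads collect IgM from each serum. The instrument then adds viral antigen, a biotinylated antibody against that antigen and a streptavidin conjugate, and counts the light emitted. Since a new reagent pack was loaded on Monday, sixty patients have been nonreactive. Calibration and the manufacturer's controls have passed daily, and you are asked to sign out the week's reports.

Before signing, ask what makes those controls glow. If they contain biotinylated IgM, the beads capture it and streptavidin binds it directly. You get light even if the antigen or its detecting antibody is useless, while every infected patient stays dark. Beads and photon counting leave the logic exactly as it is in a capture ELISA.

Nobody can tell you how widespread such controls are, so check yours. Ask the supplier or, if the instrument permits, run them with and without antigen and detection antibody. Light that survives the omission reveals the shortcut.

Above all, put an independently confirmed, weakly positive parvovirus IgM serum and a negative serum into every run. If the positive is nonreactive, reject the run, whatever the software says. Chart its counts and its ratio to the cutoff by pack, with limits at the mean of good runs plus or minus three standard deviations.

Your sixty reports must wait. Repeat those specimens beside that serum, and if it fails, move them to a verified pack and inform the supplier.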